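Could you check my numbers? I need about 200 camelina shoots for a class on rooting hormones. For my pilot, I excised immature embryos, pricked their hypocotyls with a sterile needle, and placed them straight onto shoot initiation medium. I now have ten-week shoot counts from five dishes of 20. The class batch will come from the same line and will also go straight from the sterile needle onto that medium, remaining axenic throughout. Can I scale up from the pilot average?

Divide 200 by your pilot's mean shoots per starting embryo, then add a margin for variation among dishes and ordinary losses. If the mean is about one, 240 embryos gives you 20% spare.

A pricked-only pilot can underestimate yield when the main batch will also receive Agrobacterium, because limited evidence suggests that inoculating pricked camelina embryos can more than double shoot formation. That situation calls for a pricked and inoculated pilot. Your class batch stays free of bacteria and is handled just like your pilot, so use your average without correction.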